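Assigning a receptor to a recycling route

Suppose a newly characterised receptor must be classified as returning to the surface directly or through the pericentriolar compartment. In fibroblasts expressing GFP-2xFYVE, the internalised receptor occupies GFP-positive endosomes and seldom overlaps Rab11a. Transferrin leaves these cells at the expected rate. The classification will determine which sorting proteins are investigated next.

Most people would choose the direct route, taking normal transferrin release as proof that both routes were available. However, 2xFYVE sequesters PI3P and can mimic Vps34 inhibition, scattering Rab11a and removing the central compartment. Transferrin apparently leaves from early endosomes instead, with no change in rate. The receptor may simply have had no central compartment to enter.

First establish that the destination exists. Load transferrin for 45 minutes and collect confocal stacks with Rab11a and γ-tubulin staining. Compare expressing cells with untransfected neighbours, GFP alone and the non-binding double C215S probe. Measure the juxtanuclear fraction of background-corrected Rab11a, normally about half, and the three-dimensional Manders overlap of transferrin with Rab11a, normally about two-fifths. Plot both against GFP intensity, since low brightness does not ensure safety.

If transferrin also misses Rab11a, these cells cannot settle the receptor's route. Effects on other cargoes remain untested, so follow the receptor again in probe-free cells, staining endogenous EEA1 after fixation, before choosing sorting proteins.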